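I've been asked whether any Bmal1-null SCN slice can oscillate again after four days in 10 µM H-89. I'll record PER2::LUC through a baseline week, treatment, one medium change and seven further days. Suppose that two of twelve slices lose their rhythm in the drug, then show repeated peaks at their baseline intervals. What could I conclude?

This involves restarting a coupling-dependent rhythm after prolonged suppression, where silence can outlast drug removal for unknown reasons. Bmal1-null slices usually need a second H-89 washout, though wild types recover immediately, so one change tends to undercount recovery.

To mislead me, however, that effect needs my conclusion to rest on the silent slices. Mine would rest on the two that cycle. The other ten might well be capable of restarting, but that couldn't turn a yes into a no.

I could conclude that this treatment doesn't invariably abolish the capacity to oscillate. I'll run the plan as written, subtract drift, and compare peak intervals with each slice's baseline as usual. Given that result, I'd report that recovery is possible, without claiming a recovery rate, and would need no second washout.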